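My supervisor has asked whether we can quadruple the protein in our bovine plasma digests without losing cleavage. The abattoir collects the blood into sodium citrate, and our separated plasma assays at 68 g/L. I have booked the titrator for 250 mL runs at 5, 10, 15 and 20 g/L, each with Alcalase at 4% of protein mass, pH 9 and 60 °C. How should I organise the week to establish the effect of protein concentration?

Spend the first days on dialysis. Straight dilutions vary salts and anticoagulant together with protein, and even your 5 g/L run could fall about a third short of what the proteins can reach. At 20 g/L, the shortfall could approach half.

Hold back some untreated plasma. Dialyse the rest in the cold room using a membrane near 14 kDa, with changes of distilled water until the bath stays around 1 µS/cm. Then repeat the protein assay, because 68 g/L will no longer apply, and recalculate all volumes and Alcalase doses.

Run the four dialysed loadings, plus untreated plasma at both extremes, for two hours each. Percentage hydrolysis is 100 × base volume in mL × normality / (protein in grams × 0.992 × 8.3).

Expect a higher, flatter curve after dialysis, although this rests on limited evidence and your paired runs must confirm it. A decline seen only in untreated plasma should not be reported as a protein effect. It still matters to your supervisor if routine batches will use untreated plasma.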